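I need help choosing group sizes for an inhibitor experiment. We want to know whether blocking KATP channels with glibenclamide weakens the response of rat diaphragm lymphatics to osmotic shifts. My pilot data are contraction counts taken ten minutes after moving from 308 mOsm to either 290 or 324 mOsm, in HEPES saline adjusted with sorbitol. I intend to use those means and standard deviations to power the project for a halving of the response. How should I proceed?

Contraction counts recorded in sorbitol reflect its dose as well as the osmolarity. With osmolarity unchanged, expect about 20% slowing at 16.5 mM and about 50% at 33 mM. Your pilot therefore probably inflates both responses, and an apparent drug rescue could simply be relief from sorbitol. Run a fresh pilot as follows.

1. Compare frequency at your highest glucose concentration with that at about 5 mM, and choose a level that does not suppress it. High glucose inhibits mouse popliteal lymphatics through the very channels you plan to block.

2. Prepare one base of 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Add 1, 16.5 or 33 mM mannitol for approximately 290, 308 or 324 mOsm, and check by osmometer. A lower-glucose base needs its own validation.

3. At 37°C, record 5 minutes in glucose-only saline and then 20 minutes in the mannitol control, with equal osmolarity and non-suppressive glucose in both. Your working time is however long these vessels track others left in glucose-only saline. Expect around 20 minutes.

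4. Complete equilibration and drug preincubation before introducing mannitol, or they will consume that time. Follow with 5 minutes of mannitol baseline and up to 15 minutes in a single test solution per specimen.

5. Score every minute against baseline and time-matched mannitol controls, with and without drug. At 290 mOsm, frequency rises around minute 5 and later drops below baseline, so your ten-minute count could miss both phases. Hyperosmotic responses vary between labs, so rely on your own estimate.

6. Choose a peak or late endpoint. For 80% power at a two-sided 5% significance level, you need roughly 16 × (SD/difference)² animals per group, where SD is the between-animal standard deviation and the difference is half the new control-corrected response.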